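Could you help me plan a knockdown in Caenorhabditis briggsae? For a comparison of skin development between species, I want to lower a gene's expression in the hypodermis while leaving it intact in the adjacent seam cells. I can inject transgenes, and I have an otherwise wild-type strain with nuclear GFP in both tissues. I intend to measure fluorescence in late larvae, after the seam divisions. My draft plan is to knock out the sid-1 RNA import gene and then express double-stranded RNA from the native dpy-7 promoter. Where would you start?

Blocking import first is the common instinct, but it could be wasted work, and it cannot correct a leaky promoter. In C. elegans with normal transport, a hypodermal GFP hairpin strongly silences hypodermal GFP while the seam reporter scm::GFP stays visibly undimmed. Native dpy-7 is also weakly active in that species' dividing seam cells. If yours behaves likewise, you would knock down the seam directly.

Try a GFP hairpin in your existing strain under dpy-7syn1, the variant restricted to hypodermis in C. elegans. Labs disagree about spread, and you are changing species, so image both tissues. Compare carriers, identified by a red co-marker, with same-stage non-carrier siblings at one unsaturated exposure.

A bright hypodermis calls for new lines. If both tissues fade, retest without sid-1. Keep that background if only the seam recovers, and otherwise verify the promoter or reduce the dose. If only the hypodermis fades, switch to your gene and confirm by single-molecule fluorescence in situ hybridization that its seam transcripts are undiminished.

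"What protects the seam in elegans, and does your plan hinge on it?"

The cause is unknown. Perhaps little RNA arrives, or perhaps the bright multicopy reporter conceals a loss. Only the first would give you real protection, and counting your gene's transcripts tests for that under either explanation. Inject the strain you have.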